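A score that can be earned in two ways will flatter whichever group has more of the unintended one. That's my note from today's reading on picture memory. Calling a lookalike image "new" is credited as spotting a change, but people also say "new" when the original never comes to mind. Scenes that are harder to recall can thus appear better discriminated, even reversing the ranking of emotional and neutral pictures.

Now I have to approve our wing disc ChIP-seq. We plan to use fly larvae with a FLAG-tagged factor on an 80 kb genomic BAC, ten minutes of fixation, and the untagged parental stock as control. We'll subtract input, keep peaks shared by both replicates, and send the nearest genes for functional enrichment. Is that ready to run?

My peak score also has two ways to rise, since subtraction leaves a number that scales with the DNA present as well as with enrichment. Binding corresponds to spotting the change, and extra copies to forgetting. Reads from the BAC map back to its source, where they probably inflate weak background into calls, and our enrichment test would then count the factor's neighbours as targets. Both replicates carry the clone, so their agreement won't help.

The psychologists can add a "similar" response to separate the routes. My nearest equivalent is comparing ChIP/input ratios between genotypes, which should cancel dosage but is untested as a cure.

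The plan therefore needs another step, because doubtful calls can pack the whole cloned interval even after both controls. Before assigning genes, I'll remove all peaks in those 80 kb and learn the motif from what remains. I'll reinstate only those with separate support, such as a strong motif beside a clear summit, and report the interval with its excluded and restored peaks.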